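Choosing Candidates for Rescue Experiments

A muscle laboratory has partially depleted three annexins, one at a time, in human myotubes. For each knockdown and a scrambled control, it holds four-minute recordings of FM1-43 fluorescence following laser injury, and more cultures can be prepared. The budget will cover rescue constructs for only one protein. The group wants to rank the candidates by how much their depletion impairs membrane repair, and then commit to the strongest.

Such recordings arise as dye enters cells that probably retain differing amounts of protein. About half may be unclassifiable, so ranking by obvious failures can bury a strong candidate.

Repeat on gridded dishes, introducing shRNA after differentiation begins because annexin-depleted myoblasts may not fuse. Map every target, wound it, and relocate it an hour later. Rank by missing wounded cells divided by all wounded cells, compared with controls.

Experience differs between laboratories, so first verify that unwounded neighbors remain attached and that remaining cells are alive.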